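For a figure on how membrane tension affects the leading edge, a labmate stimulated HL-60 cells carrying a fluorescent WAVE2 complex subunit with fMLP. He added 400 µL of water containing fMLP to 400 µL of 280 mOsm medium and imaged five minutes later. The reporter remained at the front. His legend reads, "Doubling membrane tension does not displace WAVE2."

Halving osmolarity does not double tension. These cells can buffer 140 mOsm with no detectable change in tether force, and their intact fronts suggest that they did. Expect higher tension and collapsed polarity at 70 mOsm, which takes 1,200 µL of water per 400 µL of medium.

He should test doses down to that level at constant fMLP, measuring AFM tether force in the same cells beforehand and five minutes afterward. Reports conflict, so this local check matters. He can then score WAVE2 at the weakest shock that reliably raises force.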